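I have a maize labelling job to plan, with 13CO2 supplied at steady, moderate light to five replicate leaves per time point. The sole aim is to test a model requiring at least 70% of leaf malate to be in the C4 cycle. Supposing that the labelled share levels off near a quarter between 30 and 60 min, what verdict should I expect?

I would be equating everything labelled with one pool, and such totals run high when something else contributes. DNase I staining has that weakness, lighting up mitochondria and filament ends along with unpolymerized actin. My plateau probably includes some slowly labelled, non-photosynthetic malate. Reports differ on how much, so if I needed the pool's size I would check it against 100 minus the intercept of percent unlabelled malate regressed on percent unlabelled aspartate over 0–20 s.

But extra malate can only raise the plateau. If the ceiling is a quarter, any correction takes the pool further from 70%. I should expect to reject the model, and I'll run the ordinary plateau measurement and report it as an upper bound.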